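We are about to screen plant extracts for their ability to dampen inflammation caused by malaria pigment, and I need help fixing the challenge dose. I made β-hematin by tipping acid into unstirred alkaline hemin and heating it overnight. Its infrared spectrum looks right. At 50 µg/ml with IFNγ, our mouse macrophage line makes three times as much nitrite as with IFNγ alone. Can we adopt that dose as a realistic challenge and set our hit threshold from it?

Responses like yours depend on crystal size as well as mass. Abrupt, unstirred precipitation favors nanocrystal aggregates, which pass infrared checks yet boost nitrite about threefold, against twofold for parasite-sized crystals. Your threshold could therefore rest on a doubled increment.

Remake the stock with stirring, dropwise acid and annealing at 70°C, and confirm 0.8–1.0 µm crystals by electron microscopy. Don't simply lower the dose, since limited evidence suggests natural pigment can outdo acid-precipitated material. Test both at equal heme doses in your cells, then choose the challenge and threshold from that comparison.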